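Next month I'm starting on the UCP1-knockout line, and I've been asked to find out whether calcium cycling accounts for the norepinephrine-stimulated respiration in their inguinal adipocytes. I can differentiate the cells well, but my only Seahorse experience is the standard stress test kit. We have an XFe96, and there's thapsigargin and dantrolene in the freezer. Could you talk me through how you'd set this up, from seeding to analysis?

I'd compare norepinephrine responses with and without thapsigargin, which blocks SERCA, in knockout and wild-type cells.

- Seed about 10,000 preadipocytes per gelatin-coated well and differentiate in place, leaving the corners cell-free.
- Use your usual stress test medium, including glucose, plus 2% fatty-acid-free BSA to limit uncoupling by released fatty acids.
- Pilot thapsigargin at 1 to 5 µM, checking respiratory headroom with FCCP. Test 10 µM dantrolene separately, though it blocks RyR2 poorly, so a negative is inconclusive.
- After three baseline cycles, inject inhibitor or DMSO (60 minutes), fresh 1 µM norepinephrine or vehicle (60 minutes), 2 µM oligomycin, then 1 µM rotenone/antimycin.
- Run six wells per condition in at least three differentiations, comparing areas under the curve after norepinephrine, measured from the pre-inhibitor baseline.

Thapsigargin can raise resting respiration without changing the stimulated peak, so subtracting the post-drug baseline or inhibitor-only wells can create false inhibition. Inguinal cells may differ from brown here, so check your traces for that rise.

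Calcium cycling should be sensitive to both thapsigargin and oligomycin. Thapsigargin also raises cytosolic calcium and stresses cells, so confirm with SERCA2 knockdown.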